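Bright specks near the top of a dye-loaded inner-ear hair cell keep glowing when the cell's calcium falls, probably because the dye is caught inside organelles. A measuring box that includes them registers little change, while one around the lower half shows a clear drop.

Curled leaves have a comparable effect on plant disease scores. A resistance gene may greatly reduce virus and yellowing, but curling persists and keeps the overall grade high. In both cases the reading includes something that does not follow the response of interest.

**Worked case**

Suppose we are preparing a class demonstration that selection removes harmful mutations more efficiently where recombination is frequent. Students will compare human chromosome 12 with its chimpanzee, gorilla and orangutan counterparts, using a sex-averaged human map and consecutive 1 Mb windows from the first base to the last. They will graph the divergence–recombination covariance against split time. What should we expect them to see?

The calculation takes in the entire structure, although only part may show the intended response. Whatever the remainder does will enter the answer. The chromosome's interior resembles the lower cell body or the yellowing, and its ends resemble the specks or the curling. There is one difference: those merely fail to respond, whereas ape chromosome ends push the other way, combining high recombination with roughly 5% faster divergence. Students may therefore see a positive, rising covariance and decide that the predicted slowdown is absent.

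Trimming can do more than flatten that line. Within the middle half, covariance can lie below zero and sink as splits get older. This indicates slower substitution at higher recombination, although purifying selection remains an interpretation, since mutation rates also vary.

Experience across laboratories is mixed, so try this chromosome before the class. Locate the terminal upturn in divergence, recompute for the middle half, and see whether nearby cutoffs give the same sign. Then have students draw the interior and whole-chromosome lines on the same axes.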